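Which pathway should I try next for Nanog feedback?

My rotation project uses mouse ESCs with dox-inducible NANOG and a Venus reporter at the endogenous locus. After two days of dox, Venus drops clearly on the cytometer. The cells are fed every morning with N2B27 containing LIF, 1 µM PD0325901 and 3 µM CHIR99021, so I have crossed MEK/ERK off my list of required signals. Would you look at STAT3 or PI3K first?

I would put MEK/ERK back on the list. With CHIR present, pERK reappears roughly 8 hours after your morning feed despite the PD, whether or not you add dox. Your cells may be signalling every night. In serum/LIF with only PD, pERK stays suppressed all day and Nanog autorepression disappears.

Make that your key condition. Passage cells at least twice in serum/LIF with PD, CHIR, both or neither at your current doses, and carry your N2B27 cultures along. Split each into plus and minus dox, check that the transgene induces well, and read Venus at 48 hours. Repression is 1 − (plus dox/minus dox), using medians minus autofluorescence from three or more independent experiments.

Reports from different groups conflict, so run your own pERK and total ERK westerns at 1, 4, 8, 12, 16 and 24 hours after both feeds, with PD and 2i on one blot.

Losing repression only where pERK stays off points to dependence, which you can confirm with 2 µM SU5402 without CHIR. Cross ERK off only if Venus still drops while pERK remains suppressed throughout.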